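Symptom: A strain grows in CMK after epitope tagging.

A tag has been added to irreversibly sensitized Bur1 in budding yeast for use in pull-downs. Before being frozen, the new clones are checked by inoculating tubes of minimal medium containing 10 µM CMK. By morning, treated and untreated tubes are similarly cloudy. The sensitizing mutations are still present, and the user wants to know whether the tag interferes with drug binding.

Likely cause: Overnight turbidity can miss a real response. In liquid, substrate phosphorylation drops quickly but can partly rebound by 60–90 minutes, about one cell cycle. Cells may be replacing the kinase as available CMK runs down.

Remedy: Retest on solid medium, which offers a few cells a large reservoir and can suppress growth for days. Add CMK to cooled agar at 10 µM, and prepare 0.1% DMSO plates alongside. Equalize the densities of the tagged clones, the untagged sensitized strain and the wild-type parent. Spot threefold dilutions that reach isolated colonies, and grow for two to three days at 30°C.

Interpretation: Keep clones that grow on DMSO but barely grow on CMK, provided the wild type grows equally on both. Suspect the tagged construct if only the untagged strain responds.

If liquid is required: Immunoblot the phosphorylated Rpb1 linker before and 15 minutes after a 20 µM dose. For extended exposure, try redosing every 20–30 minutes, controls included. Reports from different laboratories disagree, so confirm the duration of inhibition by blot.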